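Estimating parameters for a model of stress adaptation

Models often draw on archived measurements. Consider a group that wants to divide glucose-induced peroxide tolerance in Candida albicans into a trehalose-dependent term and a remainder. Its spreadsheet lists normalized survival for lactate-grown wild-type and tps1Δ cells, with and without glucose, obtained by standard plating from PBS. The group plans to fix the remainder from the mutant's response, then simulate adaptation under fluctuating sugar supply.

Such numbers arise from cells that have passed through two hazards, the peroxide and then the dilution series. For tps1Δ, the second can be lethal, apparently because PBS causes hypoosmotic shock. Each entry is therefore true survival multiplied by b, the fraction of stressed cells surviving dilution divided by that of unstressed cells. It follows that:

Apparent fold protection = true fold protection × b(glucose)/b(no glucose).

Nothing guarantees that these factors cancel. A model could fit beautifully while assigning a handling artifact to a trehalose-independent pathway.

Validate the inputs before fitting. For every strain and treatment, plate cells after 20 minutes, or the longest bench delay, in PBS, 1 M sorbitol and growth medium. Take the medium count as full recovery. If PBS falls short, collect new data with sorbitol throughout, provided it preserves viability. Use matched prototrophs and lower the mutant's peroxide dose, keeping it constant across pretreatments and recording it in the model. The mutant's protection may then disappear or become harm.

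How much error PBS alone causes is not established, so archived values cannot simply be rescaled.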